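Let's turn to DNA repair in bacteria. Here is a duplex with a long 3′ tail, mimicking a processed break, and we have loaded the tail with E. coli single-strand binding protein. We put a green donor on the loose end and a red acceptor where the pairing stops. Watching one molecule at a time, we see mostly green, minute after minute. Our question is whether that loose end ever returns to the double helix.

Think of the red dye as a lamp lighting only a few nanometers of DNA. The end can land outside that pool of light, and you will still see green. So move the lamp. Build versions with red about four and eight base pairs farther in, leave green where it is, and film all three under the same conditions, before and after adding protein. Go through the molecules individually, looking for red flashes. Whichever position gives the highest FRET lies roughly nearest the landing place. This protein may never loop, but one lamp cannot settle that.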